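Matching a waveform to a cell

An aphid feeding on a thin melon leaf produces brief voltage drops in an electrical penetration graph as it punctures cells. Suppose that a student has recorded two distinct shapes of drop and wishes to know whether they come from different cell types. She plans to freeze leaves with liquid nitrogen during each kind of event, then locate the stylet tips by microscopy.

Arrange the leaf with the aphid suspended underneath, and pour the nitrogen onto the upper face while the chosen drop is being recorded. Although pouring on the insect promises quicker freezing, the flow tends to tear it loose, stylets included. An intervening blade protects it. Even then, stylets remain in just one of every two or three attempts, so N specimens require at least 2N to 3N freezes, with more for dissection losses. The advantage is known from practice and has not been measured. For thicker organs, first compare retention and tissue preservation with both pouring directions.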